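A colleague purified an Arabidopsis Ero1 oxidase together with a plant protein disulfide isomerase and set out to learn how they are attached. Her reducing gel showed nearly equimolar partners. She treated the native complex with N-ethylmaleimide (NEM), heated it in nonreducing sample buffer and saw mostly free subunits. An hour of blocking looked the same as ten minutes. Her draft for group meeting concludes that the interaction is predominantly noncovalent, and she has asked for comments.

The conclusion does not yet follow, because a largely disulfide-linked complex could give the same gel. The isomerase's resolving cysteine may be inaccessible to NEM until denaturation, when it can sever the adjacent bond before being blocked. Longer incubation would not reveal this. The gap between equimolar association and scant linkage is the warning sign.

She should substitute alanine for the resolving cysteine, one active site at a time, since the relevant site in the human protein may not carry over. Wild-type and mutant complexes should get 20 mM NEM for 10 minutes at room temperature, then 5 minutes at 95°C in nonreducing SDS buffer. Using equal loads, she can compare 1 − (nonreduced monomer ÷ reduced monomer).

A much stronger adduct at the wild-type position would implicate that cysteine. If a stable oxidase lacking its suspected linking cysteine also fails to co-purify with the isomerase, attachment probably requires the disulfide.

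Her draft should give the present value as a lower limit, alongside the stoichiometry and eventually the mutant value, which may exceed true wild-type occupancy.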